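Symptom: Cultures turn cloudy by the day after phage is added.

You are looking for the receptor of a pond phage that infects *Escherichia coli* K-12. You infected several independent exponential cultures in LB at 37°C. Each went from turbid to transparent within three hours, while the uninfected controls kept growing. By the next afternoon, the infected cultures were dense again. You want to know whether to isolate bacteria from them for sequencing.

Action: Go ahead in LB. A different medium is needed when killing is weak, as can happen when cells display little receptor and sensitive survivors swamp the mutants. Your cultures became transparent, so LB already supports strong selection, and the regrowth probably consists of resistant cells.

Streak one survivor per culture three times, confirm resistance in LB, and sequence the isolates alongside the parent. Findings on medium effects are limited and vary among laboratories, so include the parent in your retest and check that it clears again.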